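An immunologist would naturally assume that cells passing the standard marker test for dendritic cells are dendritic cells. In mouse colon, however, certain macrophages pass too, inflating the count and lending it their own behaviour. A test that separates the familiar alternatives may admit others that nobody considered when devising it.

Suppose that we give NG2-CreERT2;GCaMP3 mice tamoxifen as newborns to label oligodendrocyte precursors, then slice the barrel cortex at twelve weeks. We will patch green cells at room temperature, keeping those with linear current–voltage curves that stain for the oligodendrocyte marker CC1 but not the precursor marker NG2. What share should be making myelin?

This test also has an overlooked qualifier. Like the colon's macrophages, young oligodendrocytes that have yet to make myelin meet every criterion, so calling the sample mature would overstate its maturity.

The analogy cannot say by how much. That depends on an unexplained peculiarity of these mice: GCaMP3 fluorescence fades as oligodendrocytes mature, steering the pipette towards younger cells. The evidence is limited, but expect few or none to be myelinating, even three months after labelling.

To find out, fill each cell with biocytin and stain for myelin basic protein (MBP). Inspect confocal sections about 0.3 µm apart, and call a cell myelinating only if its filled branches continue into MBP-positive sheaths. Without that evidence, report differentiating, putatively premyelinating oligodendrocytes, selected by live fluorescence.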